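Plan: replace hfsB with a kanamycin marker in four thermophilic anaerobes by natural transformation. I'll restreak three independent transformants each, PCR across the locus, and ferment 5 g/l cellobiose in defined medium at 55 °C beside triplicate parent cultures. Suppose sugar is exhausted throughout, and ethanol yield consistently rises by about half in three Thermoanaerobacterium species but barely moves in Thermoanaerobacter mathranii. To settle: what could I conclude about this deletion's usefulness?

It helps to follow the carbon first. Your 5 g/l cellobiose is about 14.6 mM, which can give at most about 58 mM ethanol, or 2.7 g/l. It is all consumed, and defined medium offers little other fermentable carbon, so differences in uptake won't explain the yields. Some carbon becomes cells, and the rest largely passes through pyruvate to lactate, or onward to acetate or ethanol with release of CO2. Electrons leaving as hydrogen favour acetate, so disrupting the hfs hydrogenase system can plausibly redirect them into ethanol.

That budget raises the question of headroom. A rise of half is only possible if the parent makes less than two thirds of the theoretical yield, roughly 39 mM. T. mathranii is naturally a good ethanol producer and may have little left to gain. Your parent cultures will show this directly. If its yield is modest, different hydrogenases or redox regulation become the likelier explanation.

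Once made, ethanol could escape into the headspace at 55 °C or during sampling. In sealed bottles cooled before opening, that loss is small and shared with the parents, so it could hardly create a 50% difference. The marker could also affect the downstream hfs genes. That matters for assigning the mechanism to HfsB alone, but not for whether this replacement is useful. Restreaking, locus PCR and agreement between independent transformants make residual parent cells or chance mutations unlikely explanations.

You could conclude that replacing hfsB is a useful, transferable way to raise ethanol yield in the three Thermoanaerobacterium species tested, while its benefit depends on the host and is negligible in T. mathranii under these conditions. One species cannot speak for all of Thermoanaerobacter. Report yields as fractions of the theoretical maximum, ideally with acetate, lactate and hydrogen, and test higher sugar loadings before claiming industrial value.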